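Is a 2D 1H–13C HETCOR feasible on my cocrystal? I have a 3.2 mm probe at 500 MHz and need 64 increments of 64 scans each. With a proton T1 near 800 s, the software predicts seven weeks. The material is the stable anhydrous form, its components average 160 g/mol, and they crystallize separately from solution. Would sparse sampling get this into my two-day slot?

Sampling a quarter of the increments would still take nearly two weeks. Almost all that time is spent waiting for protons to recover, so attack the waiting.

Vigorous solvent-free milling with a paramagnetic salt can cut T1 by up to about three orders of magnitude, and your components never have to dissolve. Use anhydrous CuCl2 at mole fraction x = 0.016:

CuCl2 mass = sample mass × (134.45/M) × x/(1 − x).

With your mean molar mass M, 150 mg needs about 2.0 mg. Give the mixture 30 minutes in a ball mill at 30 Hz. Determine the new T1 by saturation recovery, including some very long delays to catch any slowly relaxing fraction, and multiply it by 1.3 for your recycle delay. Even if you only reach 10 s, your full experiment takes about 15 hours.

How well this transfers between compounds is uncertain. Yours could amorphize or react with copper, so hold some back and take powder patterns on both sides of the treatment. If they differ, try a new portion under softer conditions. Check that a 1D spectrum still resolves your peaks before launching the 2D.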